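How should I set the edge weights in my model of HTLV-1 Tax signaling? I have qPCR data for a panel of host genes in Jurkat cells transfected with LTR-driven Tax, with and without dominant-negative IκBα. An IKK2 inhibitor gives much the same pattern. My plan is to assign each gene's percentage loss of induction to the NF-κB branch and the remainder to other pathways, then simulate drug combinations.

Those percentages may give the NF-κB branch too much weight. In T cells, shutting down NF-κB can shorten the life of Tax protein, which weakens the input to every branch. An NF-κB-independent promoter such as the LTR does not prevent this, and your two treatments could agree because both remove Tax.

Not every group finds this effect, so test for it before fitting.

1. Measure Tax protein by quantitative western blot, plus Tax mRNA, in the same harvests as the target RNA. If protein holds steady, this concern disappears.
2. Otherwise, step down the wild-type plasmid in unblocked cells, holding total DNA fixed.
3. Fit each gene's fold change against measured Tax, and read off the expected value, E, at each blocked sample's Tax level.
4. With observed fold change O, compute the retained fraction, (O − 1)/(E − 1).

Only a fraction clearly under one supports a downstream NF-κB edge. When E is close to one, leave that weight undetermined. Avoid dividing expression by Tax band intensity, because responses may be nonlinear. If Tax does fall, include that feedback in your simulations.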